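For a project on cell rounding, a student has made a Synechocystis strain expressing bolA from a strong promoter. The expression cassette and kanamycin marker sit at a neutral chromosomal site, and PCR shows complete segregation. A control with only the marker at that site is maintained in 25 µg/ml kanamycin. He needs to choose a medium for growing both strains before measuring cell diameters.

**1. What is the usual approach, and when does it fail?**

One normally uses the control's antibiotic dose. That can fail when a replicating plasmid strongly expresses a harmful protein, probably because stronger selection favors extra copies and lethal expression. Such strains may need about a tenth of the dose, judged by lysis over several subcultures.

**2. Does that concern apply to this strain?**

It does not, because the cassette is a fully segregated chromosomal insertion. Every chromosome copy already carries it, and there is no expression plasmid whose copy number selection could raise. BolA might still affect growth, but reducing kanamycin would not be expected to relieve that effect.

**3. How should he proceed?**

He should grow both strains in the established 25 µg/ml, with no need for a dilution series. He should match their light and temperature, sample them at the same growth phase, and confirm elevated BolA by immunoblot against the marker-only control. He can then measure diameters in independent cultures of each strain.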